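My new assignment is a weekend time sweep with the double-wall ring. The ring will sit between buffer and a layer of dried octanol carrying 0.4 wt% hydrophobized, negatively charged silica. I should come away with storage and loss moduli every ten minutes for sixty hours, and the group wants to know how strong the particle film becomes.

The silica sits above my ring all weekend. It settles from octanol over buffer even when the oil starts dry, making late bicone readings ambiguous, and a ring is just as exposed to sediment. I need the deposition time first. I will stand dispersions for sixty hours in dry oil, saturated oil and dry oil on buffer, matching the trough's material and oil depth, and log cloudiness, deposit and concentration loss. Then I will try the steadiest condition, finish before settling starts, and write "film" only if separate evidence, such as lowered pendant drop tension, shows adsorption.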